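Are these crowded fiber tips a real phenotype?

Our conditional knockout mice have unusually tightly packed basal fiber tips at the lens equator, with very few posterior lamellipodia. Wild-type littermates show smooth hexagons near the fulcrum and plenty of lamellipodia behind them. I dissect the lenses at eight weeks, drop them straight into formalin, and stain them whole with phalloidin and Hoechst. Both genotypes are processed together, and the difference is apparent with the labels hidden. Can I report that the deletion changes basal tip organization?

Yes, that is the natural reading, and you can go on to quantify it.

The same appearance can be an artifact when intact lenses are cultured with too much FGF2. Mouse lenses need only about 1 ng/mL to stay near normal for a day without serum. At 5–25 ng/mL, protrusions are further suppressed and tips pack more closely, so a medium borrowed from explant differentiation would be a reason to hesitate.

Your lenses, however, went directly from the animal into fixative. They never met culture medium or added growth factor, so you have no dose to adjust and no titration to run.

Make the ordinary littermate comparison. Align the stacks at the fulcrum and measure tip area and the fraction of tips bearing lamellipodia at matched distances from it, since the youngest fibers normally lack protrusions. Keep the scoring blind, average within each mouse, and report the genotype difference with a confidence interval, using animals as replicates. Explaining how the deletion produces the change will take separate experiments.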